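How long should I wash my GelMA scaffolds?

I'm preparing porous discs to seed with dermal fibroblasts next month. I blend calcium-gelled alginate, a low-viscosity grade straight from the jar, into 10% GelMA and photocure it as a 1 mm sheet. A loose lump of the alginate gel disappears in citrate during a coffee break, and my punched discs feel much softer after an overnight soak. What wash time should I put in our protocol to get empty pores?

Change the alginate before settling on a time. Your loose lump disperses straight into the bath, whereas embedded chains have to cross the GelMA network after citrate strips their calcium. Low-viscosity grades can still be about 170 kDa, probably too long to pass easily, so even two days may leave plenty behind. Partly leached discs soften too, so feel tells you little.

Cut the chains down to around 16 kDa by stirring a 20 mg/mL aqueous solution, covered, for three days at 80 °C. Dialyze against water in 3.5 kDa tubing, since 12–14 kDa tubing may lose your product, and freeze-dry. Redissolve at 20 mg/mL, gel in 13 mg/mL calcium chloride, then blend and cast as before. Give the cell-free discs 48 hours in 55 mM sodium citrate in PBS at 37 °C, and rinse before seeding.

This hasn't worked uniformly across labs, so run a pilot with fluorescein-tagged alginate, both heated and unheated. Image the disc centers before and after washing. If the heated version stays bright, wash longer and check its size by gel permeation chromatography.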